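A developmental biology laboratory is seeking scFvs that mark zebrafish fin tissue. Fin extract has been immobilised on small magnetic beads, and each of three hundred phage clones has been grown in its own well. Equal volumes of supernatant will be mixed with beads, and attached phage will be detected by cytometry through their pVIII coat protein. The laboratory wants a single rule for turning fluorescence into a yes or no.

Start with the desired rule, R = F/C, where F is a clone's geometric mean fluorescence and C is the average for scFv-free phage over the expected titres. One threshold works only if nonbinders give R near one at every titre.

Equal volumes, however, contain unequal numbers of phage, and more phage means more incidental sticking. Clear away the free particles before staining, and ample antibody remains to label the stuck ones. R can then rise with yield alone.

Now suppose the free particles stay. A richer well has more stuck phage, but also more suspended phage sharing a fixed antibody supply. The effects may roughly offset, while specific capture still lifts binders above background.

The procedure follows from this. Bring the undisturbed bead/phage mixture to 1 µg/mL anti-pVIII and shake for an hour at room temperature. Only afterwards spin, wash once in PBS, and add fluorescent secondary. Take R ≥ 2 as an arbitrary prescreen for tissue staining. More primary antibody could undo the offset.

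This mechanism is a hypothesis, and fin extract may behave differently. Beforehand, measure control phage at 10^8 to 10^10/mL under both wash orders, ideally beside a known binder, and select the most constant background.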